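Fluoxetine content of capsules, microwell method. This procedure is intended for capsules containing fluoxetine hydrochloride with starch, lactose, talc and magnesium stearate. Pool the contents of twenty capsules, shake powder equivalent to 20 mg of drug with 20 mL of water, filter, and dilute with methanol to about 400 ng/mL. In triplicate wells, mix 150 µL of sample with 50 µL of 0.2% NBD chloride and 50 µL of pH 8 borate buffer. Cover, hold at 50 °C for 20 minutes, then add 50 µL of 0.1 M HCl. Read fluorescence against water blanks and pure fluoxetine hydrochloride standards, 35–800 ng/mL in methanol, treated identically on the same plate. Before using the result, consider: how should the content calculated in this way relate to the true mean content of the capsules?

The calibration holds if samples and standards give the same fluorescence per unit of drug. Their most obvious difference is the excipients. NBD chloride reacts with fluoxetine's secondary amine, and none of the listed excipients contains an amine. Starch, talc and magnesium stearate are largely removed by filtration. Lactose passes through, but going from 1 mg/mL to 400 ng/mL is a 2,500-fold dilution, so even a rough allowance of 200 mg per capsule leaves only 4 µg/mL. That is about 10 µM of a poorly reactive, nonabsorbing sugar, against roughly 2 mM reagent in the well. It could not appreciably consume the label or quench the product.

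Only the sample undergoes extraction, so losses there would not cancel. However, 1 mg/mL is about tenfold below the water solubility of fluoxetine hydrochloride, and adsorption to the solids or filter would have to remove around a milligram to cause a 5% error. With thorough shaking, losses should be smaller than that.

Solvent is another possible difference, because NBD fluorescence is sensitive to its surroundings. After dilution, though, the sample is about 99.96% methanol and effectively matches the standards. Both share the same heating, evaporation and acidification. The water blank may give a slightly different reagent background, but subtracting it shifts samples and standards equally, and a calibration line with a fitted intercept absorbs that offset.

The calculated content should therefore agree with the true mean content within ordinary assay error, roughly a few percent, with no appreciable excipient bias. The 400 ng/mL sample lies comfortably within the calibration range, and pooling twenty capsules gives their mean without showing capsule-to-capsule variation. If the standards are expressed as hydrochloride, the result is too, and multiplying by 0.895 converts it to fluoxetine base for comparison with the usual label claim.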